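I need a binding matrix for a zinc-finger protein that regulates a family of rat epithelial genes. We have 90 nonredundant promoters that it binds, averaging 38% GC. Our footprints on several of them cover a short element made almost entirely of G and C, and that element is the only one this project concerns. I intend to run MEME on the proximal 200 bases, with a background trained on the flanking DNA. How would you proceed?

Keep your flanking background and run the search. A local model can conceal a motif when the motif shares the bias of its surroundings, as homeodomain sites do in AT-rich promoters. That is when it pays to search against genome-wide promoters too and pool the results. Your footprinted element is GC-rich, so an AT-rich model makes it more surprising and easier to detect. Take the resulting matrix, confirm that its matches line up with your footprints, and check its enrichment against dinucleotide-preserving shuffles in the ordinary way.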